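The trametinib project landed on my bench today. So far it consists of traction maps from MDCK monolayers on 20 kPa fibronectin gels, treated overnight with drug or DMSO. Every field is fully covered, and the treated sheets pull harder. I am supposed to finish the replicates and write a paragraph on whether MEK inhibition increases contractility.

More of the same replicates won't settle this. Untreated sheets can lose nearly two thirds of their traction between 80% coverage and closure. If inhibited cells just sit at an intermediate value, my result would flip in slightly open cultures. Support for that pattern is limited and its mechanism unproven, so I need to look for myself.

I'll run DMSO and drug at both 80% and full closure together, starting with three gels per condition in three independent experiments. First I need a seeding pilot so that all four are ready after identical culture and exposure times. Almost closed fields must stay out of the closed group.

I'll record coverage, cell density and root mean square traction over covered area, keeping reconstruction settings fixed. After averaging by gel and then experiment, I'll calculate E = ln(drug/DMSO) and a confidence interval for E_closed − E_80%.

Then I'll plot absolute traction against coverage, and against density in case crowding contributes. If DMSO falls while trametinib stays flat, with a tight interval and above noise, my paragraph will say that treated cells lack the drop at confluence.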